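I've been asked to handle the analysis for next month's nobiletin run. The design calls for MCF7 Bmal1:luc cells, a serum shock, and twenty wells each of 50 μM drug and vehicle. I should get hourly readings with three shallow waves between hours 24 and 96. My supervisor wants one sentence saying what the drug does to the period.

My first thought is to time the troughs. But this is the very combination where, after moving-average de-trending, troughs can say shorter while falling crossings say longer. A small p-value from either wouldn't earn that sentence.

I need to know how many wells per group really cycle, so I'll strip an exponential trend and require p < 0.05 on an FFT-based test.

For periods, I'll go back to raw readings, remove the 24-hour running mean and smooth over 3 hours. My table needs five rows: damped cosine, peaks, troughs, rising mean-crossings and falling mean-crossings. Each gets its own drug-minus-vehicle difference and Bonferroni-adjusted p-value from 10,000 label shuffles.

If significant rows disagree, I'll rebuild the table from rhythmic wells and show both versions. Matching signs would then allow a tentative claim, without telling me what caused the conflict.

A firm sentence requires two reliably rhythmic groups and several significant rows agreeing, with none significantly against. If opposition remains or a group doesn't cycle reliably, I'll write, "The effect on period is unresolved."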